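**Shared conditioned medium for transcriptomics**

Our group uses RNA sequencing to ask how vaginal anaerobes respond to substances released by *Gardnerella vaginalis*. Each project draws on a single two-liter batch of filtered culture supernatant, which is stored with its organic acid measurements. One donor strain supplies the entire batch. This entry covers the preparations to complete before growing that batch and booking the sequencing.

1. **Begin with UPII 315-A.** Like other *Gardnerella*, it secretes formate, which an *Eggerthella*-like recipient can consume. The type strain, ATCC 14018, carries a premature stop codon in pyruvate formate-lyase and yields no detectable formate. Responses to donor formate would therefore be missing from every library.
2. **Check the exact donor's identity and genes.** List the enzymes for each acid of interest and compare their reading frames across the species. Reject donors with stops, frameshifts or truncations, since a database hit does not establish function. Type status only breaks ties.
3. **Run a small batch first.** Assay triplicates after about 48 anaerobic hours and subtract matched sterile broth, which may contain acids itself. Turbidity is insufficient because cells can grow well without making formate.
4. **Investigate weak production.** Try about 10 and 100 mM pyruvate, watching for growth inhibition.
5. **Verify the route in separate tubes.** Sodium hypophosphite at 1 mM inhibits the lyase and should cut formate roughly tenfold.
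6. **Record the donor with the results.** Few isolates have been characterized, so repeat key findings with another producer.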